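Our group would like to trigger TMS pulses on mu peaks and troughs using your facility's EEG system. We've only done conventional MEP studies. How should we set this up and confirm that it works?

Start with the established approach of predicting phase from a C3 Laplacian while recording right-hand MEPs. First confirm that the setup includes a TMS-compatible amplifier and a real-time processor with only a few milliseconds of stable latency.

- Reference C3 to the mean of FC1, FC5, CP1 and CP5, with impedances below 5 kΩ. Screen with five minutes of eyes-open rest, looking for a mu peak about 5 dB above background.
- Use roughly 500 ms windows, an 8 to 13 Hz filter and autoregressive prediction. Trigger only above a power threshold, at least 2 to 3 seconds apart.
- Measure and compensate for the delay to the actual pulse, since 10 ms is 36° at 10 Hz.
- Validate with triggers marked but no pulse delivered, because TMS artifacts corrupt offline phase estimates. With 100 per target, a mean error within about 20° and a circular standard deviation near 50° is reasonable.
- Then interleave peak, trough and random-phase trials, about 100 to 150 each, at 110 to 120% of resting motor threshold, keeping some no-pulse trials.

Pilot on two or three people, checking signal polarity and that mu power, background EMG and pulse intervals match across conditions. Troughs tend to give larger MEPs, but the effect is modest and variable, so judge the setup by its phase accuracy.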